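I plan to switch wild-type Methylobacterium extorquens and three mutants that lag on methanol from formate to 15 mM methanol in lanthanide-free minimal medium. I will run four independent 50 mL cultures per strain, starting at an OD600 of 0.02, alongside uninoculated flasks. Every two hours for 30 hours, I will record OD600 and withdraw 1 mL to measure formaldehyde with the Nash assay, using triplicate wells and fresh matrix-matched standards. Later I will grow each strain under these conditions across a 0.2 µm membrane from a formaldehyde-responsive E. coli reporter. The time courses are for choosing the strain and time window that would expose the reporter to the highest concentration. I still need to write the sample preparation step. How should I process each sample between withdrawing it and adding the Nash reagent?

The reporter will sit behind a 0.2 µm membrane, so the formaldehyde that matters is what is dissolved in the medium. A mutant could lag because it holds a large internal pool and still release very little. That argues against lysing the cells or quenching whole culture with acid. Either would add internal formaldehyde, and acid and heat could free more from its methylene cofactor adducts, which might make me choose the wrong strain.

Leaving intact cells in would also mislead. The Nash product is read near 412 nm, where cells scatter light and their pink carotenoids absorb a little, so growth could pass for formaldehyde. Living cells with methanol available will also keep making and consuming formaldehyde in the tube, probably at different rates in each mutant. Separation therefore needs to be quick. A short spin would probably do, but filtration takes seconds and matches the barrier in the later experiment.

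I see little to worry about in the filtrate. Methanol and carried-over formate don't form the Nash product, and ammonium from the medium is trivial beside the amount in the reagent. The matrix-matched standards cover effects of the salts on color development, while the uninoculated flasks will show any formaldehyde arriving with the methanol. Methanol dehydrogenase is periplasmic and should stay behind with the cells. There should be too little protein in spent minimal medium to warrant precipitation.

Dissolved formaldehyde is mostly hydrated, so I expect little loss from a cold, closed tube over a couple of hours. The filter could contribute a little background, which treating the standards alike will cover. I'm confident that ordinary cell-free medium is the right sample.

For the protocol, I will pass each 1 mL sample immediately through a small 0.2 µm PES syringe filter into a chilled tube, cap it, and keep it on ice until assaying it before the next time point. Standards and uninoculated samples will go through the same type of filter. The filtrate will then go directly into the triplicate wells with Nash reagent.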